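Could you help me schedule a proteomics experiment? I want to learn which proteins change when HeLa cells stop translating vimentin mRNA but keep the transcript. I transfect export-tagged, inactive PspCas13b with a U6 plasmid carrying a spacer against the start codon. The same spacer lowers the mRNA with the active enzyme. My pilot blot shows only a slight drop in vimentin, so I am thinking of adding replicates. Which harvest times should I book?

Strengthen the block before booking. U6 guides stay mostly nuclear, leaving your exported Cas13b short of guide, so blocking can fail even when cleavage works.

Move the spacer and repeat into a U1 cassette, whose transcripts are capped and exported. Use the human U1 promoter, start transcription on adenosine, and replace the whole snRNA body, including the Sm site and stem-loop 4. Retain the native downstream region and 3′ box.

Support comes mostly from reporters, so blot a time course comparing both promoters, each against its own non-targeting control. Harvest once vimentin has clearly fallen.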